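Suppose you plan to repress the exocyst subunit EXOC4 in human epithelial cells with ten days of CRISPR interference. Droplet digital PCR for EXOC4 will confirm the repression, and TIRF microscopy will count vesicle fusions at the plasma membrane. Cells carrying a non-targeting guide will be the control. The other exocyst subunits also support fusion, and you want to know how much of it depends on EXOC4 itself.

**1. Would less EXOC4 mRNA and fewer fusions answer the question?**

No. Sustained knockdown can deplete a target's partners too. In fly larval motor neurons, Rbp RNAi takes away about half of unc-13 mRNA and two-thirds of active-zone Unc-13A, perhaps through shared regulation. The exocyst under CRISPR interference may or may not behave similarly, and an EXOC4 assay cannot tell you.

**2. What else should you measure?**

Assay two or three close partners, such as EXOC3 and EXOC2, and an unrelated gene in both lines, normalized to stable references. Use enough independent cultures to detect a 30–50% drop. Count a transcript as preserved only when its confidence interval rules out a meaningful loss, and stain for the protein before counting that as preserved.

**3. How would the outcome change your claim?**

Steady partners would leave EXOC4 as the leading explanation. If EXOC3 fell, you could try restoring it in the repressed cells to estimate its share. Until the contributions were separated, you would report the fusion defect as the result of losing EXOC4 and EXOC3 together.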